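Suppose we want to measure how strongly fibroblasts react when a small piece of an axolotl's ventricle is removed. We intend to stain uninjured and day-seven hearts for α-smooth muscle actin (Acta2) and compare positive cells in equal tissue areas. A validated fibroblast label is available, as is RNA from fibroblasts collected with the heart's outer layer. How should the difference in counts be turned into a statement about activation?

Every stained cell belongs to a vessel wall (V), the labelled fibroblasts outside vessels (F), or the remainder (R). The total is T = V + F + R. Excluding vessels leaves an injury-related change of ΔF + ΔR.

This sum tracks activation only if responding fibroblasts induce Acta2 and ΔR is small. Adult zebrafish break the first condition after ventricular resection, since their fibroblasts respond without detectable induction. They break the second when the inhibitor GM6001 blocks regeneration, since Acta2-positive cells lacking the fibroblast reporter increase. Axolotls need not behave likewise, but if they do, the sum would miss or misassign the response.

We must therefore separate the terms. Co-stain a few hearts per group for Acta2, the fibroblast label and nuclei, with vessel walls as the positive control. If ΔF dominates the rise, use double-positive counts. If ΔR dominates, first try identifying those cells with the axolotl counterparts of tcf21 (fibroblasts and outer layer) and fli1a (vessel and heart lining). If neither rises, count labelled fibroblasts and measure periostin and fibronectin RNA against uninjured controls before judging activation.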